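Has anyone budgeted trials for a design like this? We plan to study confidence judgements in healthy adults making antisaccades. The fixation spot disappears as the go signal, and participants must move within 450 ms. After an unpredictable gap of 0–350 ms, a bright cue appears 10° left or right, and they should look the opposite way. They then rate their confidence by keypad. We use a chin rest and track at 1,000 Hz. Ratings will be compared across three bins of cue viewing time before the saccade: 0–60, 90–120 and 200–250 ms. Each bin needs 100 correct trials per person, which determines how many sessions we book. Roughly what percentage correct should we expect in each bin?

Because the go signal comes before the cue and the deadline is tight, participants must start preparing a movement before knowing its direction. Viewing time then determines what information can reach a plan already under way.

At 0–60 ms, the cue has barely had time to influence the eye movement system. These saccades are guesses, so about half will be correct. A preference for one side will cancel if cue locations are balanced.

It is tempting to draw a steady rise from there, but the bright cue also attracts the eyes. Its onset excites the neurons that drive a saccade towards it before the instruction to look away can take effect. Removing the fixation spot has meanwhile loosened the brake on movement. Saccades launched at 90–120 ms should therefore be mostly captured by the cue, putting accuracy far below chance, although results on this dip differ between laboratories. By 200–250 ms, voluntary control should usually have won.

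Could the equipment blur that dip? Tracking at 1,000 Hz with a chin rest is easily precise enough, and the keypad response comes too late to alter the saccade. Practice should help recovery more than it prevents the initial pull.

Now turn accuracy into trials. At 50%, 10% and 95%, collecting 100 correct responses takes about 200, 1,000 and 105 trials within the respective bins. You cannot assign viewing times directly, however, and a 30 ms window will catch perhaps 8% of trials when gaps span 350 ms. The middle bin therefore demands roughly 12,500 trials overall.

I would budget for 50% correct at 0–60 ms, 10% at 90–120 ms and 95% at 200–250 ms, which means about 25 sessions of 500 trials per person. Recalculate each booking from the middle bin's yield after two sessions. I am confident that this bin will fall well below chance, but less sure of its exact percentage, since the dip's timing varies with the person and the cue's brightness.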